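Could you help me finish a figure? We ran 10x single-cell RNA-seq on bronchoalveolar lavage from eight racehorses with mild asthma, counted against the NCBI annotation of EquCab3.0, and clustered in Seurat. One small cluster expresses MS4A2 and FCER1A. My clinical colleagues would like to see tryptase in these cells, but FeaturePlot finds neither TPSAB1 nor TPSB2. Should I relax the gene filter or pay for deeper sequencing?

Before doing either, look at RET. In EquCab3.0, reportedly in NCBI release 103, tryptase appears to carry that unrelated kinase's symbol. Extra reads cannot fix a name, and a search of unnamed loci would pass it by.

Confirm your cluster with LTC4S, HPGDS and GATA2, then sort its markers by fold change and see whether RET or another unlikely name sits near the top. The decisive step is to take that gene's protein from your own reference and align it with human tryptases. Expect high homology, an intact catalytic histidine, aspartate and serine, and about 275 residues. Real RET has about 1,100. Releases differ, so do this before renaming anything.

If it matches, run `FeaturePlot(obj, features = c("RET", "MS4A2", "FCER1A"))` and check that the signals coincide. Title the panel "tryptase (annotated as RET)", and fix the mapping before orthologue conversion or pathway analysis. This identification is strong but indirect, and cannot separate TPSAB1 from TPSB2.

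Finally, consult your cytospins before calling these cells rare, because sequencing tends to recover too few of them.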